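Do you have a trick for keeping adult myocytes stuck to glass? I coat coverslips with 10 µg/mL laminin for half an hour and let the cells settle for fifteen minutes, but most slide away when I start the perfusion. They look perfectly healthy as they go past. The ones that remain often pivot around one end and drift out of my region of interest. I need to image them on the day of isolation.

My best bet is that both the coating and the settling are too short. Cells that pivot have attached at just one spot and usually need more time. I'd coat clean glass with 20 to 50 µg/mL laminin for one to two hours at 37 °C, or overnight at 4 °C. Remove it just before plating, without letting it dry, and leave the cells undisturbed for 45 to 60 minutes. Plating several coverslips together means you only wait once.

If they still slide, check these in order:

- The flow may be too abrupt. Start around 0.3 mL/min and increase to about 1 mL/min over a few minutes, with the inlet aimed away from the cells and any pump pulsation damped.
- Protein in the plating solution may be interfering. After restoring calcium, let the cells settle by gravity and resuspend them in Tyrode's without BSA or serum, which also removes residual enzyme.
- The coating may be poor. Wash the glass with ethanol or acid and rinse well. Use a fresh laminin aliquot thawed slowly in the cold, since rapid warming can make it gel.

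To tell these apart, gently rock the chamber under the microscope before perfusing. If the cells already move, work on the coating and plating solution. If they hold until the flow starts, especially if losses are worst near the inlet or suction, work on the perfusion. Poor attachment confined to certain isolations points to overdigestion, even when the cells look healthy.

If laminin still isn't enough, Cell-Tak is a good fallback for same-day imaging because it holds cells quickly. Keep the adhesive consistent across groups if you measure shortening, since firmer attachment can reduce it.

It also helps to plate a small drop directly onto the coated area, then perfuse for five minutes before choosing a cell. The loose ones will have left by the time you draw your region of interest.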